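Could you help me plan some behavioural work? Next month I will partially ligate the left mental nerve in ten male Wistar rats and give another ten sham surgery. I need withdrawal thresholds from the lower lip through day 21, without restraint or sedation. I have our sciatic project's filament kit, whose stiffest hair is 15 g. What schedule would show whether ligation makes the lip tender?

Order stiffer filaments first. Rats chase anything nearing the face, so you will test them while they feed, when thresholds often lie around 16–32 g, beyond your kit. You need 1.6, 2, 4, 8, 15, 26, 33 and 40 g.

Allow about 12 days to teach uninterrupted eating of biscuit from your fingers while rearing. Then take three baselines to verify the range, which has limited supporting evidence. Obtain approval for overnight fasting, keep rewards constant, and skip postoperative day one.

Begin at 8 g, away from the midline. Go lighter after a quick withdrawal and heavier otherwise, counting slow sniffing as negative. Gather six responses around threshold per side. Calculate grams as 10^(X + 0.20k), where X is log10 of the last force and k comes from Dixon's table. Flag nonresponders as 40 g.

Judge each side against its own baseline and the shams. After nerve injury, the intact side's threshold can climb, making an unchanged left lip look tender. Be prepared for ligation to produce no mechanical hypersensitivity.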